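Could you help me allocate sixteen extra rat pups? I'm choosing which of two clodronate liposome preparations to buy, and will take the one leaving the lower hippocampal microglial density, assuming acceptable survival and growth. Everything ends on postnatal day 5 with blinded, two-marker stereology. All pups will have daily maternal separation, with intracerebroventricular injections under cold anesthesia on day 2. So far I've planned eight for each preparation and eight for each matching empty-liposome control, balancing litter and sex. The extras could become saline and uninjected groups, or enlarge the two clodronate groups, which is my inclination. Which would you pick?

The purchase turns on one comparison, the microglial density left by one clodronate preparation against that left by the other. Extra pups are useful to the extent that they sharpen that comparison or the judgment about survival and growth.

What would saline and uninjected groups add? They would help separate the effects of the liposomes from those of injection and cold anesthesia. Those procedures can affect microglia, as can maternal separation, but both clodronate groups undergo them equally. Measuring their contribution would matter for a claim about normal development, yet it would not change which preparation leaves fewer cells under your conditions.

Could the carriers differ, with one provoking inflammation or harming growth? They could, but each already has its matching empty-liposome control. You are also buying carrier and drug together, so any carrier effect properly counts toward the result. If both preparations failed to deplete, the existing controls would show that too.

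Measurement bias offers little reason to add groups either. Blinded stereology protects the counts, two markers reduce the chance of mistaking lost staining for lost cells, and litter and sex are balanced. Later repopulation falls outside a decision defined at day 5.

That leaves ordinary variability. Ventricular delivery in tiny pups is uneven, and a death or two would noticeably weaken a group of eight. Doubling each group reduces the standard error of the difference by roughly 30% and gives a better, though still rough, view of tolerability.

Follow your inclination and add eight pups to each clodronate group, making sixteen per preparation.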